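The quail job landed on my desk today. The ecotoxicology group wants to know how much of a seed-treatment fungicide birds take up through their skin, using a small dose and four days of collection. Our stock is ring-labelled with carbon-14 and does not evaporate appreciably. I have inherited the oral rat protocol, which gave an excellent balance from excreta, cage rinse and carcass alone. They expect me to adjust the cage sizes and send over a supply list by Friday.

Nothing in this protocol catches breath, and the only justification is a different animal dosed by a different route. Vapour pressure describes the parent compound, while CO₂ comes from metabolism, which a ring label does not rule out. Any label the quail exhale will have been absorbed, and I would be leaving it out.

Rats are not even a safe guide to mice, which can exhale about a quarter of the label absorbed from a small skin dose, more than oral dosing would suggest. The basis for that number is slender and says nothing about birds, so I cannot borrow it. The main thing is to put air traps on Friday's list.

First, each bird needs its own sealed, flow-through glass chamber, with the dose site protected from preening. Birds void urine and feces together, so I will collect combined droppings.

Second, I will lead the outflow through two bottles of isopropanol for organics and on through two of 1 N sodium hydroxide for CO₂, all standing in ice.

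Third, fresh bottles go in at 4, 8, 12 and 24 hours, then daily. Each gets its own count, and breakthrough into a second bottle means more frequent changes.

Fourth, I will take uptake as droppings + chamber rinse + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed skin from the site gets a separate line as potentially absorbable.

Fifth, I want 90–110% recovery and a gap that is small beside uptake, since washed-off fungicide could dominate the total.

Finally, I will test for evaporation in a dosed chamber with no bird, confirm CO₂ by precipitating barium carbonate, and compare the trapped share with the stock's radiochemical impurity.

If a matching four-day pilot that includes our lowest dose shows negligible exhalation, I can drop the bottles. Otherwise, an untrapped run with label missing would give me only a lower bound.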